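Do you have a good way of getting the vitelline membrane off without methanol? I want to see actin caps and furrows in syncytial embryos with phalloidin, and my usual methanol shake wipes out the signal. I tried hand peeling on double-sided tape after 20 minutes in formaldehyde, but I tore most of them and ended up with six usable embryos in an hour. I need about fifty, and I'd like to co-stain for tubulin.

Yes, replace the methanol with cold 80% ethanol. It pops fewer embryos, but preserves phalloidin binding well enough that one good collection should give you fifty. For the tubulin, use a short, strong fix, because microtubules fall apart while dilute formaldehyde is getting in.

Collect for an hour and age for an hour at 25°C to enrich for cortical divisions. Dechorionate in 50% bleach for two minutes, rinse well, and shake for five minutes in equal volumes of heptane and 37% formaldehyde in the hood. Keep everything at room temperature until fixed, since cold depolymerises microtubules. Remove all of the lower phase, add a volume of ice-cold 80% ethanol, and shake hard for 30 to 60 seconds. Take the embryos that sink, rinse once in 80% ethanol, and move promptly into PBS with 0.1% Triton. Start with several hundred, and don't store them in alcohol.

Block in 1% BSA, then incubate overnight at 4°C with an anti-alpha-tubulin such as DM1A at about 1:500. Add fluorescent phalloidin at about 1:100 with the secondary for two hours, wash, and image within a day or two. If the phalloidin stock is in methanol, dry the aliquot down first. Stock formalin also contains some methanol, which is usually tolerated, but if actin is weak, try methanol-free 16% formaldehyde for 15 to 20 minutes.

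If the yield is poor or the furrows look ragged, hand peeling still gives the best actin. Tearing usually means the embryos are underfixed or have dried out. Fix for 40 minutes in heptane previously saturated with 37% formaldehyde, pipette them onto a scrap of mesh, and press them gently onto tape in a dish as soon as the heptane evaporates. Cover with PBS immediately, nick one end with a fine needle, and nudge the embryo out from the other. Fifty an hour is realistic with practice, although this slower fix is less kind to microtubules. Coat your tips with BSA, as peeled embryos stick to plastic.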